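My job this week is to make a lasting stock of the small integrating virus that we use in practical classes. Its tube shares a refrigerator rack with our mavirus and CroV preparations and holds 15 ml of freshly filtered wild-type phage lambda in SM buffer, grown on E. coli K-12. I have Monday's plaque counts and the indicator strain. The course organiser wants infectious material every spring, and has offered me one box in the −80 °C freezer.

The essential step is to freeze the lysate with cryoprotectant in single-use portions. I'll add DMSO to 7% by volume, mix gently, dispense into labelled cryovials, freeze them quickly, and store them at −80 °C.

I would plan differently for the mavirus on that rack. Its free particles reportedly lose infectivity on freezing, although the evidence is sparse. For that virus, I would allow integration into a host lacking inducible virophages, freeze cloned carriers, and recover particles by adding CroV.

My tube contains lambda, however, and lambda lysates are routinely preserved frozen. Its ability to integrate does not make its particles sensitive to freezing, so I have no reason to build a carrier line.

Next week I'll thaw one vial and plate serial dilutions on the indicator strain. Dividing the plaque count by the product of the dilution and the millilitres plated gives the titre, which I'll compare with Monday's after allowing for the added DMSO. Each spring, one vial can then seed a fresh lysate for the class.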